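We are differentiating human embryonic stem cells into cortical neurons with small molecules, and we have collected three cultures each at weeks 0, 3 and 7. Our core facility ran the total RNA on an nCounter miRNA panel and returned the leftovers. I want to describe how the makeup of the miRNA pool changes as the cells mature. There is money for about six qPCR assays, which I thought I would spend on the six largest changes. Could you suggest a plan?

Spend part of that money on miRNAs that neurons ought to contain, whatever their counts. A species the panel misses will never appear among your largest changes. The human v1 kit can miss miR-124 even when qPCR indicates that it dominates induced neurons. Evidence for this is limited, so check your kit version with known positive RNA.

List the miRNAs expected at each stage and look them up in the probe list and unfiltered counts. Order assays for miR-124, other expected species near background, and at least two anchors, meaning miRNAs that both platforms measure well.

Normalize counts to the positive controls, run qPCR on the leftovers, and confirm that the anchors' fold changes agree between platforms. If an abundant species was missed, calculate for every sample and anchor:

Estimated counts = anchor counts × 2^(anchor Cq − target Cq).

Replace the failed reading with the average across anchors, then recompute all totals, shares and ranks. Label the value as qPCR-derived and approximate, and check that each anchor alone gives the same ranking.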